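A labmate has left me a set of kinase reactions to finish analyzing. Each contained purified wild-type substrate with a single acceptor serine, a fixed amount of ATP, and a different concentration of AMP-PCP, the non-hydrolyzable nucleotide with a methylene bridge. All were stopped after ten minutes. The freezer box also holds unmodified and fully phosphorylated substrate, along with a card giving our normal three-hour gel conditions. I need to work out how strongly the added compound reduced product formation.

Does that methylene bridge change my Phos-tag timing? It would matter if the substrate contained the CH2 analog of phosphoserine, since such protein can sit very high and smear over a long run. But this bridge belongs to a free nucleotide that does not donate its terminal phosphate. Any product is ordinary phosphoserine made from ATP, and I need it resolved from serine. I'll keep the three-hour run, check that the controls separate, and plot phosphorylated signal over total substrate signal against AMP-PCP concentration.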